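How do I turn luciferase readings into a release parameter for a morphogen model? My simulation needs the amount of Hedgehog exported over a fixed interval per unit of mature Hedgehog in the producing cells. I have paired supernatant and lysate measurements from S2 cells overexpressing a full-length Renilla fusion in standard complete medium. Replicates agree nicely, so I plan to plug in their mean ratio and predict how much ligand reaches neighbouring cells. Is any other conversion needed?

Light from those lysates comes from precursor as well as mature Hedgehog. Converting one into the other requires cholesterol, which S2 cells must import, and complete medium can fall short during overexpression. Your ratio could thus build poor maturation into the model as slow release, underpredicting ligand supply.

Remeasure with cholesterol before fitting. Add a water-dispersible concentrate for five days before induction and at every medium change, including induction. Try 0, 0.5×, 1× and 2× the supplier's strength, with a carrier control. Blot for the signalling domain and take the lowest healthy dose that brings f = processed/(processed + precursor) to a plateau. Treat HhN identically, since correcting a shortage should improve full-length cleavage and secretion without boosting HhN.

Then calculate R = medium activity/lysate activity and use R/f. With half the cellular protein uncleaved, R alone is about twofold too low. This assumes equal luminescence and release of processed protein only.

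Report the dose and f with your parameter, and treat it as an estimate for an overexpressed fusion in culture.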